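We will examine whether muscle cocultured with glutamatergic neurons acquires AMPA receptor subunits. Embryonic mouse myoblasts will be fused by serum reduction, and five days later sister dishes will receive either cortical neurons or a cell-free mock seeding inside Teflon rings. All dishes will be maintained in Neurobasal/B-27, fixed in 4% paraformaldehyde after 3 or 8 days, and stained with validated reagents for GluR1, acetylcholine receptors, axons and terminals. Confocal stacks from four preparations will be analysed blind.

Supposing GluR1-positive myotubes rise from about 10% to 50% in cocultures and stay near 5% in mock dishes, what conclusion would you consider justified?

Let's start with what else could raise GluR1 between days 3 and 8. The myotubes are ageing, and we have moved them into Neurobasal/B-27, which could alter their gene expression. To explain the result, though, medium and time would have to make about half of them positive without neurons. Our mock dishes share the medium, age, rings and handling, and they stay near 5%. That leaves very little room for a medium effect on its own, although the medium could still be permissive for the neurons' action.

Next we ask whose GluR1 we are seeing. Cortical neurons express it, and more neurites will lie over the muscle by day 8, so we could mistake neuronal staining for muscle staining. That would need to misclassify nearly half of all myotubes. The rings keep cell bodies, and most of the GluR1-rich dendrites, away from the muscle, and we have confocal stacks with axon and terminal markers. An isolated spot directly beneath a terminal may be ambiguous, but signal within the myotube or extending beyond the axon's outline can be assigned. Overlap is unlikely to account for a difference this large.

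So we can conclude that coculture with cortical neurons causes a progressive increase in myotubes bearing detectable GluR1, reaching about ten times the mock level by day 8. That supports acquisition of an AMPA receptor subunit by the muscle. It leaves open whether the subunit forms functional surface receptors, and whether the inducing signal is glutamate, contact or another neuronal factor.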